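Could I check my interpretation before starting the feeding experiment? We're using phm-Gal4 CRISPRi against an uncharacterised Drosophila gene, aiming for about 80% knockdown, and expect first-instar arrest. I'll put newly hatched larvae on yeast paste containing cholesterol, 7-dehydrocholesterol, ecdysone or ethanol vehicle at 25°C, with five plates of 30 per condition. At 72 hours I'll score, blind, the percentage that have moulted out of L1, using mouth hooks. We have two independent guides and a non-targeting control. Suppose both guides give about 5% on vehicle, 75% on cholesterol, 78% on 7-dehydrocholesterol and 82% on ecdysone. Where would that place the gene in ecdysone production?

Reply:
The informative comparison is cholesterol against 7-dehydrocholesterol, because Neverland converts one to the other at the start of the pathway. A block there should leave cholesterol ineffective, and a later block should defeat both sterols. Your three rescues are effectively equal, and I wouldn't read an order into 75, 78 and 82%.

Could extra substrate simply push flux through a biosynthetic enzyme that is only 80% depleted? It could, and your endpoint might not show the difference. A larva that scrapes together enough hormone for one late moult scores the same as one developing normally, so matching ecdysone at this threshold doesn't mean that production is restored.

How often weak rescue clears that threshold is known only from other people's feeding experiments, on a few knockdowns, and can't be predicted from the pathway. When many biosynthetic enzymes are reduced, cholesterol or 7-dehydrocholesterol can carry most larvae into L2, where they stay small and stall, while ecdysone takes them to L3.

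Your numbers would therefore leave the gene unplaced, and calling it a supply defect risks putting it too far upstream. Keep the plates to day 5, record the furthest stage reached, and compare each sterol's L3 fraction with that on ecdysone. Suspect uptake or trafficking only if cholesterol restores essentially normal development. A sharp jump between compounds brackets a limiting step, while gradual improvement suggests a broadly weakened pathway.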